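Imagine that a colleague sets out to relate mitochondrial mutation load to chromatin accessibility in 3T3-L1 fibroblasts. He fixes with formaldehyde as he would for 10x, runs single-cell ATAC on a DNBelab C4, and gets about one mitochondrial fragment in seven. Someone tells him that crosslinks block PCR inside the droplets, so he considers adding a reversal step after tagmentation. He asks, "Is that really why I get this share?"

That explanation is possible, but the cause remains unsettled. Blocked PCR would reduce the mitochondrial share only if it hit mitochondrial DNA harder than nuclear DNA. Another possibility is that Tn5 reaches mitochondrial DNA more easily after methanol fixation, in which case undoing crosslinks after tagmentation would come too late.

Changing the fixative works either way. With these cells on C4, methanol brings the share to around two thirds and improves transcription start site enrichment. He should take fresh cells and fix them in 1 mL of prechilled absolute methanol, on ice for 10 minutes, before washing and permeabilizing.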